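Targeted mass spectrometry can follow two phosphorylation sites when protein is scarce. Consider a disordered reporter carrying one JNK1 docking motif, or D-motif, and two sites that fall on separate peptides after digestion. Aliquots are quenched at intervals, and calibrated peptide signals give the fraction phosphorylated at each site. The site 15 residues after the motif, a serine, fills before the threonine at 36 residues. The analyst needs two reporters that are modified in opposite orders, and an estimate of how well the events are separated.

The order should be set through the sequence of the sites. Although tethering suggests that the nearer site should win, JNK1 is fairly insensitive to spacing from about 13 to 43 residues downstream. Acceptor identity and flanks dominate, whichever instrument records the reaction.

1. Keep both sites within that downstream range. Upstream sites react very slowly and may not finish.

2. Give the sites matching or similarly efficient flanks, preserving the cleavage sites needed to tell them apart. This step is critical, because a threonine in good surroundings can outrun a serine in poor ones.

3. Use serine for the early site and threonine for the late one, each followed by proline. For the second reporter, exchange only these two residues.

4. Confirm assignments with single alanine mutants. Calibrate the phosphorylated and unmodified peptides for each reporter, since their signal responses can differ.

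5. Fit each occupancy to p(t) = 1 − exp(−kt). Sample beyond 3/k_slow, when the late site should be about 95% filled, and confirm that both approach completion.

6. Calculate r = k_fast/k_slow separately for each reporter, since serine has no fixed advantage. When the early site reaches 90%, late-site occupancy is 1 − 0.1^(1/r). This is 68% for r = 2 and 21% for r = 10.

7. Look for lag phases, and for changed rates in the alanine mutants. If neither appears, treat the sites as independent. A fraction r/(1 + r) of molecules is then modified at the fast site first.

8. If reversal fails, suspect the flanks. Equalise them, or move each acceptor together with its flanks.

Support comes mainly from one scaffold, and results elsewhere are mixed, so reversal must be verified in each pair. With another kinase or substrate, separately swap segments, move the docking motif and exchange acceptors to learn what controls the order.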